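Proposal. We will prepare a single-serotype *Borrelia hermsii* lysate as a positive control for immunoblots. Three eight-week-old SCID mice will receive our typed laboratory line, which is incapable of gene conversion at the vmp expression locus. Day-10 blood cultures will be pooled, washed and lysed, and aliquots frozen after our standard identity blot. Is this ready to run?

Review. I paused over the reliance on a starting clone to define material collected many generations later. Cells that change type on their own become mixed even where nothing selects against the original. With wild-type *B. hermsii*, I would expect most day-10 SCID cultures to contain switched variants, putting unwanted Vmp proteins into the control, and I would request an earlier harvest.

Although the abundance of those variants is unexplained, they must first arise by replacement of the expressed gene. The proposed line cannot make that replacement, and switching-defective lines don't show these mixtures in SCID mice. Its stability comes from the bacterium itself.

There is thus no reason to shorten the schedule or screen the cultures separately for variants. Collect on day 10, pool, and run the identity blot as proposed.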